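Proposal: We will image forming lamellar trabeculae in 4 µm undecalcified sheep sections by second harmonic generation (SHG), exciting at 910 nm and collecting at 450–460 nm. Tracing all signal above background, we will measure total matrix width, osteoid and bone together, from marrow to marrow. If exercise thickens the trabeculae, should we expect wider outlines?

Review: Autofluorescence is the obvious concern, but the narrow filter at half the excitation wavelength rejects most of it.

I also considered that one signal spans two different materials. That misleads when brightness is used to rank their contents or decide which is which. In such sections, deep osteoid can outshine mature bone despite having fewer fibrils, possibly because mineral attenuates SHG, and so be mistaken for dense bone.

Here, however, the endpoint adds the two together. A bright rim and a dimmer core both fall inside an outline drawn just above background, and exchanging their intensities would leave that outline where it is. Nothing is being claimed about fibril content or where mineral begins. Expect thicker trabeculae to give wider outlines, and trace them from marrow to marrow as proposed.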